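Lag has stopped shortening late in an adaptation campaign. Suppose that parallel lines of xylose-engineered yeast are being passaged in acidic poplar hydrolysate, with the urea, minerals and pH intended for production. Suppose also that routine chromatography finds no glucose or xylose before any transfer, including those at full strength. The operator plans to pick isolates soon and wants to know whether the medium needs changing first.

Check the residual sugars before altering the recipe. A change is warranted when passages level off at low density with the main sugar still in the broth. In acidic sulfite liquor, for example, lines evolved on urea and minerals can become tolerant while leaving most of the xylose, and the response there is to evolve with yeast extract to high density.

Here the xylose is gone before every transfer, at full strength and with the production supplement and pH. The populations already do what that richer regime would be meant to achieve. A lag that has stopped shortening is an ordinary feature of adaptation and gives no reason, by itself, to add extract.

Freeze a sample of each population and streak for single colonies. Compare several isolates per line in full-strength production medium, recording lag and final density. Include the usual sugar analysis, since an individual clone can differ from its population. Leave the medium as it is, and advance the isolate that finishes the sugars soonest with a good product yield.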